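A hasty reader of a low phase-locking score would say that a neuron ignores rhythmic brain stimulation. Yet the cell may fire precisely at two opposite points in each cycle. The score averages these as arrows pointing in opposite directions, and they cancel.

A combined plant disease score misleads too. A resistance gene can sharply reduce virus and yellowing while leaves still curl, so the plant is rated as barely protected. In both cases, one summary covers parts that behave differently, and a strong response comes out near zero.

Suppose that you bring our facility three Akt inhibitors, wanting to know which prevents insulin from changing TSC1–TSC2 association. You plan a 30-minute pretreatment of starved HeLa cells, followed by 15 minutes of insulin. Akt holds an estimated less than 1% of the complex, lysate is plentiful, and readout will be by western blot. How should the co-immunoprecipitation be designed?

The complexes on Akt correspond to the yellowing, which responds, and all the others to the curling, which persists. A TSC1 or TSC2 pulldown scores them together. Insulin would appear to do nothing even with vehicle, leaving you unable to distinguish an effective inhibitor from a useless one. The neuron's signal can be rescued by recalculating from individual spikes, but yours is diluted rather than cancelled, and a band keeps no record of which molecules were on Akt. You must separate them at the bench.

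We advise precipitating the kinase and comparing the subunits recovered with it. Use pan-Akt antibody on milligrams of lysate, with an IgG control. Run vehicle and each inhibitor with and without insulin, and blot Akt, TSC2 and TSC1. First confirm that insulin lowers TSC1/TSC2 in vehicle, since the evidence for this is limited. An effective inhibitor should prevent that fall. Check TSC2/Akt throughout, because a compound that removes both subunits together has changed how much complex Akt binds.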